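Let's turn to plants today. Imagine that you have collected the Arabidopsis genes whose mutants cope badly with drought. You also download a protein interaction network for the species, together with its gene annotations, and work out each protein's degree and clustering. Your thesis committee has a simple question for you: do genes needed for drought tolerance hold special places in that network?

Most of you would grab random genes for comparison, and the cautious would match their degree or choose a systematic screen. But drought genes pile up in processes like hormone signaling, and processes have their own wiring. Any signaling genes might look special. You need controls doing the same mixture of jobs.

Start with Gene Ontology biological process annotations, ancestors included. Throw out electronic ones, and those inferred from physical interactions, which would make your argument circular. Keep each term that covers at least n genes while all its children cover fewer, tuning n until you have several dozen. Work only with annotated genes in the network, and keep drought and related stress genes out of your pool.

Can you now just sample each category in turn? No, because a gene picked for signaling may also count toward transport and development. So you adjust the whole set. Draw as many pool genes as you have drought genes. For every term, subtract the control count from the drought count, square it, and total the squares. Try trading a random member for a random outsider from the pool, and keep the trade only if the total drops. Quit at zero or 100,000 attempts, making sure the total has leveled off. Do that from scratch 1,000 times, and draw plain random sets from that pool too.

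Now inspect your controls. They should fit far better than the plain sets, average as many terms per gene as your list, and differ from each other. Then rerun with finer terms.

Plot your quantiles against both kinds of control, from the lower quartile to the upper. At each quartile, p is the share of sets at least as extreme. Show both results, since the evidence comes from human disease genes and the effect in plants needs measuring. If the gap closes, function could explain it. If it stays, you have something beyond annotated function, though you have not shown causation or dealt with unannotated genes and unevenly studied ones.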